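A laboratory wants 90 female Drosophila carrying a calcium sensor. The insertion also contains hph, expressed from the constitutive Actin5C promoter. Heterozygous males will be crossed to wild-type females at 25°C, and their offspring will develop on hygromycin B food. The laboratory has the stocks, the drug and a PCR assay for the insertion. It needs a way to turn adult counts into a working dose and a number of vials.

Begin with what produces an adult count. Let N be the yield of a vehicle vial. Half the offspring inherit the insertion. If a fraction s of carriers and a fraction e of non-carriers survive the drug, the expected yield is N(s + e)/2. Relative survival, meaning adults on drug divided by adults on vehicle, is therefore R = (s + e)/2.

Next, ask what controls s. When Hsp70 drives hph, basal expression can be too weak to protect carriers, so s can depend on repeated heat shocks as well as dose. Here the promoter is Actin5C, which is active without induction. Heat should bring no benefit, and an ordinary dose series at 25°C is the right approach.

1. Dry 8 mL of food per vial overnight and poke about 20 holes three-quarters deep. Add 160 µL of aqueous drug at 50 times each final concentration, or water alone, and allow 48 hours for absorption.
2. Set up four vials per dose for the intended cross, and four for non-carriers of the same background. Their separate counts reveal e, which R alone cannot distinguish from s.
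3. Put three pairs in each vial, remove the parents on day 7, and count emerging adults through day 21.
4. Identify the doses at which no non-carriers emerge. For these, e is effectively zero, so s = 2R.
5. Take the lowest of these doses, provided R is near one half, and confirm by PCR that survivors are carriers. A much smaller R means carriers are dying, so try finer dose steps just above the last dose that allowed escapers.
6. Half the surviving carriers are female, giving Ns/4 per vial. The laboratory therefore needs 90 ÷ (Ns/4) vials, rounded up, plus spares for infertile crosses.

Every term comes from vials held at 25°C, just as the production vials will be.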